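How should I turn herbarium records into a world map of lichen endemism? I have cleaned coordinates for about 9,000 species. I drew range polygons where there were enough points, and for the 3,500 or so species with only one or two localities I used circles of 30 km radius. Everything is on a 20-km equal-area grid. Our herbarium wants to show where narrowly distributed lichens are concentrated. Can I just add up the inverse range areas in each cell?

Those 3,500 circles will drive your map. Each covers 2,827 km², an area that comes from your choice of radius and usually understates the real range. Under 1/A, a lichen collected once counts 35 times as much in a cell as one occupying 100,000 km². Collectors' stops will light up as little hotspots and compete with real centers.

You need damping on a scale far larger than the circles. A minimum area of two circles still leaves a ratio of 18.

1. Keep every species and weight it by **w = 1/(A + c)**, where A is range area, starting with **c = 60,000 km²**. That is about twenty circles, and it brings the ratio down to 2.5.
2. Sum the weights in each cell and call, say, the top 10% of land area your centers.
3. Repeat with c = 0, 5,000, 15,000, 30,000 and 120,000 km². The wide spacing matters, because several small constants can all produce the same artifacts.
4. Take the smallest c at which circle-sized specks around collecting sites largely fade while small, well-documented centers remain. Going higher pushes the map toward plain richness. Report which centers depend on the choice.
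5. Compare the result with smoothed record density. To estimate the remaining bias, fit a random forest predicting log rarity from record density, climate, elevation, biogeographic realm and the rarity of a better-known group, such as vascular plants. Tune it by spatial cross-validation, then predict with density at its maximum everywhere. Some centers may drop out, and any new ones are survey targets.

The starting constant was chosen by eye for another group and has not been validated against true ranges, so let your own map comparison decide. If many of your lichens really have tiny ranges, you may need a smaller value, since ranges far below c get almost equal weights.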